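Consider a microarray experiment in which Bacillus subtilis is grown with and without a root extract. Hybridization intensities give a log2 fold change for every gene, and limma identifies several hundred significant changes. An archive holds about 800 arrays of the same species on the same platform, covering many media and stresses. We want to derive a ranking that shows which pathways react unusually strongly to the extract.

Regulation gives each gene a characteristic range, whichever instrument measures it. Call this plasticity, TP, and estimate it as the gene's archive-wide standard deviation, corrected for mean expression.

Suppose log2 fold change magnitude equals f(TP) times a treatment-specific factor. Raw rankings then favor habitually variable genes. Taking logarithms gives log10|LFC| = log10 f(TP) + e, so regression isolates the unusual part, e.

Fit this by LOESS among significant genes, separately by direction. With mean fitted value m, rank by sign(LFC) × (10^e + 10^m). Evidence comes from RNA-seq, so verify that the trend exists on your arrays and disappears afterward.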